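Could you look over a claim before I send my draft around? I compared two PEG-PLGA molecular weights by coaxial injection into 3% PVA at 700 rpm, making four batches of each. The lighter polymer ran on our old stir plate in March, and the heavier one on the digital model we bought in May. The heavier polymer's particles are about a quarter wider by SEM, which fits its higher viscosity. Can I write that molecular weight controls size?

Not yet, because switching stirrer models can shift diameter by roughly a third at an unchanged setting. The speed error needed may look implausible, but displayed rpm does not measure delivered agitation. Evidence is too sparse to predict your plates' behavior, so test them.

Make three batches of the lighter polymer on the digital model, using the same beaker, bar and needle, and compare polymers within that stirrer. Ideally, also run the heavier polymer on the old plate. Until then, report the sizes and say that both polymer and stirrer changed.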